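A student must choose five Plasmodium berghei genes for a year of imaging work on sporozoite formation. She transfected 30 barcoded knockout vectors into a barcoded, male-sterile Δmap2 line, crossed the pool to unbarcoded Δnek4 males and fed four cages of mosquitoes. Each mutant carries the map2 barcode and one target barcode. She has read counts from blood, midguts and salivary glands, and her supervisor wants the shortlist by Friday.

**Question 1. What should she calculate before ranking genes?**

For every cage and stage, she should calculate map2 reads / (map2 reads + all target reads). Inheritance alone predicts 50% throughout, and her blood replicates show how much scatter is normal.

With Δmap2, she should expect a tight 50% in blood but lower, widely varying shares in oocysts and gland sporozoites. Neither a known male-specific role nor healthy blood growth makes a deletion neutral after fertilization. Faulty sporozoite development is suspected, so ranking straight away could commit her to genes whose apparent defects depend on Δmap2. The evidence is limited, and her own counts must supply the size of the drop.

**Question 2. If the share falls or scatters, what should she do?**

She should label Friday's list provisional, avoid assuming that sequencing failed, and rebuild in Δhap2. A pilot cross should hold near 50% through to the glands before she scales up.

Because each mosquito yields only about 20 oocysts, she should keep about 30 mutants per pool and use four replicates of about 50 mosquitoes, with minimal mouse passages. She should sample blood from day 5 after transfection, once selection has cleared parasites without a target barcode, then midguts about 12 days and glands 21 days after feeding.

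**Question 3. How does she then choose her five genes?**

She divides each target's reads by total target reads and compares its midgut and gland frequencies with its frequency in the blood fed to that cage. Omitting background reads prevents general inflation but leaves genetic interactions untouched. She distrusts mutants starting below about 1%, checks that known transmission mutants are depleted, and runs the pool in wild-type parasites to reveal background interactions in blood.

Good candidates may drop only in glands, since oocysts can accumulate DNA without making sporozoites. Unchanged genes may still matter, because the male's intact allele can rescue them. She confirms her choices with clonal knockouts before imaging.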